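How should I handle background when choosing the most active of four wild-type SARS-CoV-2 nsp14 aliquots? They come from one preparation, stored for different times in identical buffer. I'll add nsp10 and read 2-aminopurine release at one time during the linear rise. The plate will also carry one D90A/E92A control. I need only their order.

Best answer: Buffer effects on fluorescence would be the usual concern, but your buffers match.

The available background is a supposedly dead enzyme, and any turnover it retains gets subtracted from real signal. This mutant can rise slowly with nsp10, although other labs detect nothing by FRET or gels. Anyone quoting percentage activities should therefore check it, with the subunits apart and together.

For that error to matter, however, the answer must depend on where zero sits. You will take the same number from four readings, which cannot reorder them. Subtract the control as usual, and choose the aliquot with the highest value.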